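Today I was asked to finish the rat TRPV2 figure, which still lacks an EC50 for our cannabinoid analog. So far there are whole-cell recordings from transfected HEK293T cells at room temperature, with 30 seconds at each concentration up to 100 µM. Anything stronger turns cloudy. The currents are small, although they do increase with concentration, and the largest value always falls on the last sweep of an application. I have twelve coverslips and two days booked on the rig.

If the last sweep is always the largest, I am probably measuring how long the drug was on. I need bigger responses and faster ones, and those are separate requirements. Heat priming should provide the size, but back at room temperature I could still wait minutes without a plateau. Simply warming unprimed cells would gain little. I will do both.

In calcium-free solutions, I will break in at 25 °C, hold at −70 mV, and run one agonist-free ramp to about 60 °C at 5 °C/s. I should see inward current take off around 55 °C. From then on, the perfusate stays at 42 °C. I will start voltage ramps from a 0 mV holding potential, get a steady baseline, and step through 10, 30, 60 and 100 µM, switching only when the trace is flat.

Neighboring cells get heated too, so twelve coverslips means at most twelve recordings, including heated vehicle controls. I also need untransfected coverslips.

I will subtract the warm baseline and make separate Hill fits at −100 and +100 mV. This approach has little evidence behind it, so I must see saturation myself before quoting an apparent EC50 for primed channels at 42 °C.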